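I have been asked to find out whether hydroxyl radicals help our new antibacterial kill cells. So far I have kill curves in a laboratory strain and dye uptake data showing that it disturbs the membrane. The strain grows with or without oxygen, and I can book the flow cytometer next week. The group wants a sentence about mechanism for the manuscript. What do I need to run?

The usual move is to add 2,2′-dipyridyl to bind iron and dismiss radicals if survival doesn't improve. That assumes the chelator suppresses radicals in treated cells and adds no harm. With a membrane-active compound, it can instead raise the radical signal, DNA breakage and killing. A clean chelator-only control wouldn't warn me, and neither would rescue from another stress. Above all, I need to see what happens in cells receiving both.

I'll set up solvent and compound, each with 0, 250 and 500 µM dipyridyl, from at least three independent cultures. Every condition gets a count of colony-forming units (CFU) and flow cytometry with the radical probe hydroxyphenyl fluorescein (HPF), plus a no-dye control. At each chelator dose, I'll calculate log reduction as log10(CFU without compound / CFU with compound).

If signal and killing both drop, radicals may contribute. If the signal reaches baseline and cells still die, radicals are probably not required. If it stays up or climbs, I haven't shown suppression and can't decide. Extra killing would indicate an interaction with the chelator. Unchanged killing might be protection cancelled by harm, although that is only an inference.

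Even if I see rescue, I'll compare killing and HPF with and without oxygen, leaving out the chelator. That takes anaerobic starters, oxygen-purged medium and confirmation that an obligate aerobe can't grow. Undiminished killing would mean reactive oxygen isn't required, though it might still contribute in air.

I shouldn't assume the chelator will misbehave. Evidence for the reversal is narrow, and dipyridyl can protect against colistin, so these paired measurements must settle it for our compound. HPF isn't perfectly specific either. If unchanged survival is all I have by the deadline, I'll write that radical suppression during co-treatment was unverified and the role of hydroxyl radicals remains open.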